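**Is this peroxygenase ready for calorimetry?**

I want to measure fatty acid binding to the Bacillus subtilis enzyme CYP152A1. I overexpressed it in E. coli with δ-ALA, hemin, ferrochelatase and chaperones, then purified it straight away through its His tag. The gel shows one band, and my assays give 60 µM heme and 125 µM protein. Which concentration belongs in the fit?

**Best answer:** Neither describes a uniform sample, because about half your protein lacks heme. That happens even in supplemented cultures. Make a fresh batch, incubating the clarified lysate for 16 hours with 0.02 mg hemin per mg total protein before centrifuging, purifying and desalting. Many vacant sites fill during that wait, giving around 1.5 times the holoenzyme. Occupancy levels off near 75%, so your analysis must still allow for apoprotein. Few enzymes have been tested, so compare occupancy and activity with an untreated aliquot, and confirm that fatty acid shifts absorbance toward 390 nm.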